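When can a labelled molecule speak for an unlabelled one?

Chemists attach different dyes to two peptide building blocks to see how they mix within fibers. Exchanging the dyes can change the apparent mixing, even with sparse labelling, probably because each dye disturbs each block differently.

Enzymologists often purify kinases using a protein tag called GST. The tagged preparation can phosphorylate a substrate that the untagged enzyme ignores, while treating its usual substrate normally. The reason is unresolved.

In both, an experimental convenience alters the property being measured.

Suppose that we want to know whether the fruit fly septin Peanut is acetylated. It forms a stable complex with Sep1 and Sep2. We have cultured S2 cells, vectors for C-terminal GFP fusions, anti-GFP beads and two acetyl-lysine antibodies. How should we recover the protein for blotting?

Recovery requires an attachment here too.

| Carrier | Attachment | Measurement at risk |
|---|---|---|
| Peptide | Dye | Mixing |
| Kinase | GST | Substrate choice |
| Peanut | GFP | Acetylation |

The table cannot predict a direction. However, C-terminal GFP strongly lowers detectable acetylation of the yeast septin Shs1, so suspect a false negative with a Peanut fusion.

A terminal tag can suppress its carrier's modification, so keep Peanut native. Try Sep2-GFP as bait, checking that it recovers Peanut well and separates from it on the gel. Verify the Peanut band by mass spectrometry, then divide its acetyl-lysine signal by the amount recovered.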